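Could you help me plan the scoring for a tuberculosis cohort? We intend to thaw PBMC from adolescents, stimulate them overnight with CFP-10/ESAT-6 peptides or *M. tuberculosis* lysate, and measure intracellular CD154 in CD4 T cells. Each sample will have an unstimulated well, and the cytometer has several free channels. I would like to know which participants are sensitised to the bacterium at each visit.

The usual approach is to subtract the unstimulated CD154 frequency and count anyone with signal left over, but that tracks interferon-gamma release assay (IGRA) status poorly. Among South African adolescents who later convert, this protocol gives a CD154 signal in more than half while they are still IGRA-negative, with no significant rise at conversion. The reason is unsettled. IFN-γ, TNF and IL-2 start very low or undetectable and all rise significantly, so build your calls on them.

1. Put those three cytokines in your free channels. Make CD4 cells expressing any of them your primary readout, counting each cell once. This is the change that matters most.
2. For every sample, export cytokine-positive and total CD4 counts from the stimulated and unstimulated wells, and fit MIMOSA, a Bayesian mixture model.
3. Call a responder when the false discovery rate is at most 0.01 and the stimulated frequency is at least three times background. Expect to miss about a third of recent converters and a tenth of persistently IGRA-positive people.
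4. Make the calls from CFP-10/ESAT-6. Lysate shares antigens with BCG and environmental mycobacteria, and most of these BCG-vaccinated adolescents pass the rule with it even before conversion.
5. List CD154-only responses separately, stating that their specificity is unconfirmed.
6. Because CD154 results differ between labs, run IGRA-negative and IGRA-positive donors from your population. Score CD154 and cytokines both by subtraction and by the rule in step 3. If CD154 separates the groups, you can use it with that protocol and scoring method.

Until it does, classify every visit by the cytokine response to the peptides.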